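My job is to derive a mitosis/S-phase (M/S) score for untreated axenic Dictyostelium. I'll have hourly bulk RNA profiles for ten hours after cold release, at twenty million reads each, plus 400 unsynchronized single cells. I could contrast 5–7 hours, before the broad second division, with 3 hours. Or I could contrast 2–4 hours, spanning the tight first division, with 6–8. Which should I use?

The tight wave is tempting, but it is tight because it sits closest to the treatment. Synchrony and side effects both tend to fade with time, so the best-aligned cells may be the least representative. I also have to allow for RNA leading the action. A window centred on an event can miss its transcripts altogether.

That reasoning doesn't give me the hours, for which I need the known behaviour of these cells. Few normal M/S markers rise just after release. Cold shock is the likely reason, though that's untested. G2 growth genes peak at 3 hours, and M/S markers tend to peak at 5–7 before dropping by 8. The second option would put growth on top of the ratio and much of M/S underneath, and I'd end up calling growing cells mitotic.

So I'll use 5–7 hours against 3 and accept the looser synchrony. Because the timing evidence is slim, I'll first bin genes by peak hour, cluster the single cells separately, and take markers with AUC above 0.8. Hypergeometric tests, with genes measured in both datasets as background, will settle the windows. Then, leaving out 0–2 hours, I'll keep genes that peak on the approach to the second division and significantly exceed the growth reference.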